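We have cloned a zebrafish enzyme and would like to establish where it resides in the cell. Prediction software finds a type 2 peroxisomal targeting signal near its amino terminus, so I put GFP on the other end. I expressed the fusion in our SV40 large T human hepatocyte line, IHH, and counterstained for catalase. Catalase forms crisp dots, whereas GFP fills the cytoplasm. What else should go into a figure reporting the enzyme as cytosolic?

You need a different host before drawing that conclusion. Type 2 signals (PTS2) are recognized by PEX7, which is missing from IHH cells, so even a true peroxisomal protein using that signal would look cytosolic. Your catalase dots show only that the type 1 pathway is working.

Express the fusion in HepG2 cells or control skin fibroblasts. In separate wells, transfect an established PTS2-GFP reporter, and give IHH the same reporter. Counterstain everything for catalase.

Read the reporter first, and score your enzyme only in a host where the reporter forms catalase-positive puncta. If your fusion does too, it is targeted to peroxisomes, and you can delete the predicted signal to test whether it is responsible. If it stays diffuse, a cytosolic location becomes plausible, provided a blot shows the fusion is intact. Confirm the location in fish cells.

Only one IHH stock has been characterized. You can test yours by co-transfecting the reporter with either PEX7 or its co-receptor PEX5L and imaging three days later. Expect puncta with PEX7 alone.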